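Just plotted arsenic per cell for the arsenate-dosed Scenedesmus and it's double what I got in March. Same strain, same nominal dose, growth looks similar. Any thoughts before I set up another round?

My first suspect is phosphate. Arsenate enters through phosphate transporters, so less phosphate in the medium, a more depleted inoculum or a later harvest can double uptake. Growth can look the same because the cells draw on stored phosphorus. Compare the medium batches, inoculum age and timing with March, and measure phosphate in any saved medium.

Before growing anything, though, check the counts. Scenedesmus switches between single cells and coenobia of two, four or eight, and a particle counter scores each colony once, which could easily give a factor of two. Recalculate both runs per dry weight, or per optical density if that's all you have. If the gap disappears, you're probably looking at counting or cell size, and a hemocytometer count of individual cells with a few size measurements will tell you which. Check the dilution factors while you're there.

Next comes the actual dose or calibration. Measure the dosing stock, and confirm that both doses were calculated as arsenic, since confusing arsenic with arsenate changes the mass about 1.9-fold. Rerun a few March digests beside the new ones with a reference material. If the old digests now read double too, the difference is analytical.

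Washing could also matter, particularly if the medium has thrown an iron precipitate, which binds arsenate and pellets with the cells. A dosed, cell-free flask taken through the harvest will help reveal that. Ten minutes in ice-cold 1 mM phosphate buffer followed by two quick rinses removes most exchangeable surface arsenate, but keep a subset washed the March way for comparison.

If nothing turns up, run a small trial in triplicate from one exponential preculture at half, normal and double phosphate, using fresh arsenate stock. Measure dissolved arsenic and phosphate at dosing and harvest. It's also worth measuring phosphorus in your existing digests, as lower phosphorus per unit biomass in the new cells would support the phosphate explanation without another culture.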